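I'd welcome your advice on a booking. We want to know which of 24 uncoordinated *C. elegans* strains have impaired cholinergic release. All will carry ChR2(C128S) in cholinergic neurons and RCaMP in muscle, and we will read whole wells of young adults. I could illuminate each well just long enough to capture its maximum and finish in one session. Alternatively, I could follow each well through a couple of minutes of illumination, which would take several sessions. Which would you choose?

Choose the longer recordings. A severe release defect can leave the maximum untouched. The loading mutant *unc-17(e113)* and the priming mutant *unc-13(e1091)* both peak normally in this assay and then decline sooner than wild type. Your quick option would pass them both.

**Set up the recording.** Use about 1,000 animals per well and continuous 590 nm imaging light. Take a baseline, then give 120 seconds of blue light at 1.4 mW/mm².

**Process each well.** Subtract the baseline and the fluorescence offset caused by the blue light to obtain ΔF(t). Note the raw peak, then calculate N(t) = ΔF(t)/ΔF(peak). Every trace now peaks at one, which lets you compare how well the response is sustained.

**Spend the first session on controls.** Run *unc-17(e113)* alongside two wild-type pools, with three replicates, at both standard and dimmer blue light. Expect the mutant's normalised curve to fall below wild type from around 20–25 seconds. Read the outcome as follows.

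- If peaks match and the mutant reproducibly declines earlier, peak scoring misses the defect and the decline reveals it.
- If peaks separate only under dim light, the stronger stimulus may have been concealing the difference.
- If the decline lies within wild-type scatter, you cannot use it to score that strain.

**Screen once the control separates.** Include wild type in each session. If you want a single value for the decline, try mean N(t) from 90 to 120 seconds first, and validate it on fresh controls.

**Interpret both measures.** Synaptotagmin and receptor defects lower the response, while a larger one can accompany reduced release, as in *unc-2(ra612)*. Early decline does not identify the faulty step, and its absence does not exclude a defect, since the priming mutant *unc-18(e234)* lacks it.

Book the extra sessions, and follow up every strain that differs reproducibly in either peak or decline.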